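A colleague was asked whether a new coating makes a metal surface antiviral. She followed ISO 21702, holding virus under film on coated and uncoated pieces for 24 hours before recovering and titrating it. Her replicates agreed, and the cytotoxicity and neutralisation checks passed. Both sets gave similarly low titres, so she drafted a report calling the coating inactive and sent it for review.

Her conclusion is premature, because the metal may itself be active. Even stainless-steel filter can cut recoverable coronavirus OC43 by four logs or more in a day of wet contact. A working coating could score zero against that, with both of her checks passing.

She should repeat the run with at least three empty sterile plastic dishes, matching inoculum, film, incubation and recovery, and recover extra uncoated pieces immediately. Using mean log₁₀ titres per cm², she should report:

- Baseline minus plastic gives background decay.
- Plastic minus uncoated gives substrate activity.
- Plastic minus coated gives the whole article's activity, a nonstandard figure that may include exposed metal's contribution.
- Uncoated minus coated gives the standard reduction.

If the metal proves active, she should dry 75 µL of virus, uncovered, on 2.5 cm squares and on plastic in a safety cabinet for about three hours, then recover and titrate. Provided bare metal now stays near plastic, she can credit any further reduction to the coating.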